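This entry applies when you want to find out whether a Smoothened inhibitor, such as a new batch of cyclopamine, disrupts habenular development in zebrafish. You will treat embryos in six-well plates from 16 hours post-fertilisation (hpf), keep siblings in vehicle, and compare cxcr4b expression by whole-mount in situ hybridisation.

1. Fix at 36 hpf. At 28 hpf, habenular signal has barely appeared even in controls, and paired patches that persist in smo mutants can pass for healthy habenulae.
2. Match siblings by stage, because delay can resemble loss.
3. Require eye signal, so that failed staining is not counted as a defect.
4. Grade the lateral habenular domains, including reductions. Exclude the pineal, whose neurons form without Hedgehog input.
5. Confirm with brn3a at 48 hpf, which shows whether habenular neurons are present, and then record your verdict.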